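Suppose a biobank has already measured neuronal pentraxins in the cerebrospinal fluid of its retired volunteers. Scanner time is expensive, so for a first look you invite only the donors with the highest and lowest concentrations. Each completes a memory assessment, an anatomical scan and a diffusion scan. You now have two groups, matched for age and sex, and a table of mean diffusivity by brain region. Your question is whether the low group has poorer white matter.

Most of you would compare the group means. The careful ones would also discard voxels with low fractional anisotropy and control for white matter volume. A misleading difference can survive all of that.

Think about whom you invited. If roomy ventricles dilute proteins, then selecting low concentrations also selects roomy ventricles. In those same brains, more fluid may intrude into white matter voxels. Its diffusivity is around four times that of the tissue, so a voxel can read high and still clear your cutoff. The two effects together imitate your hypothesis, and white matter volume does not tell you how large the ventricles are.

So measure them. First, take total ventricular and intracranial volumes from the anatomical scan. Second, regress the former on the latter and call the standardized residual V. Third, see how V varies with each protein and with regional diffusivity.

Fourth comes the step to underline. Fit diffusivity on protein group, age, sex and your other covariates, and then fit it again, in the same donors, with V added. Give every protein and region its own pair of models, since they need not be equally sensitive.

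Fifth, show both group coefficients with confidence intervals, and calculate attenuation as one minus the adjusted coefficient over the unadjusted one. Watch that quantity, because a p-value can rise merely through reduced precision. Sixth, rerun everything without donors who are cognitively impaired.

If the difference stays, it is independent of ventricular size. If much of it goes, you cannot disentangle it from enlargement. It might still be real, because degenerating brains develop larger ventricles too. This explanation rests on little direct evidence, and you can examine its two halves yourselves, using eroded masks for contamination and a reference protein for dilution.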